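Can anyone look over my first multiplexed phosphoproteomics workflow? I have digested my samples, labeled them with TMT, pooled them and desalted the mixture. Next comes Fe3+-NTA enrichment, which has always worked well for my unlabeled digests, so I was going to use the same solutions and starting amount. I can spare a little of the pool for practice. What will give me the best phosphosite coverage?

Switch your equilibration and loading solution to 0.5% acetic acid in water, with no acetonitrile, and check that it reads close to pH 3. Although TMT does not modify phosphates, it makes phosphopeptides more liable to end up unbound. Even 6% acetic acid can be too harsh. TiO2 suffers similar losses, and this recipe is not meant for it.

Save the stringency for after binding. Use 1% TFA in 80% acetonitrile, follow with 0.5% acetic acid, then release the peptides with 200 mM ammonium dihydrogen phosphate and desalt them.

Your old starting amount also needs verifying, and neither a pure eluate nor tidy reporter ratios will reveal poor yield. Run equal practice aliquots in the old and new solutions, comparing counts, specificity and precursor areas. Collect everything that passes through, including washes, then dry, desalt and recapture it under the gentler conditions. Calculate E/(E+F) from each peptide's first and second eluate areas, and treat that as a ceiling on recovery. Support comes from six-plex tags on homemade silica tips, so TMTpro and other resins need their own test.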